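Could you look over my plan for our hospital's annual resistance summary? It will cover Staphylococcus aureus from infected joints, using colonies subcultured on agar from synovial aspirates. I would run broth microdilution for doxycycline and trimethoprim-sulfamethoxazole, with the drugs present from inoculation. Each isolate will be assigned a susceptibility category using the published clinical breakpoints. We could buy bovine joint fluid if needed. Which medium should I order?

Order standard broth. Joint fluid matters when you are modelling the infection itself. In shaken bovine fluid, S. aureus develops microscopic aggregates and then visible clumps, and can withstand much more antibiotic, especially if dosing is delayed. Experience differs by laboratory, so people building such models check their own cultures and test both sizes. You, however, are assigning categories from clinical breakpoints, which are defined in broth. Values from joint fluid cannot be read against them. Run your microdilution as planned and report the categories.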